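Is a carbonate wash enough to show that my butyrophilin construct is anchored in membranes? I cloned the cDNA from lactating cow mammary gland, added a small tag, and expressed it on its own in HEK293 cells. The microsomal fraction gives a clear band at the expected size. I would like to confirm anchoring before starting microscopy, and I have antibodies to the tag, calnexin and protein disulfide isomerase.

Dilute the microsomes into a large excess of ice-cold 100 mM sodium carbonate and leave them on ice for 30 minutes. This opens the vesicles and removes soluble contents and most peripheral proteins, which is the test you need.

Mammary work does have an exception. Organelles isolated from lactating tissue are packed with aggregated caseins, and carbonate fails to empty them completely. The leftovers can even accompany membranes up a gradient, so those preparations are better extracted with saponin in a pH 7.4 buffer that breaks up casein micelles. In your experiment, however, only the cDNA came from the gland. The membranes belong to HEK293 cells, which carry no casein load, so go ahead with carbonate.

After the incubation, spin at about 100,000 g for an hour and load matching proportions of input, supernatant and pellet. Look for calnexin in the pellet and protein disulfide isomerase in the supernatant. If your tag follows calnexin, describe the construct as carbonate-resistant, as expected for a transmembrane protein, and move on to imaging.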